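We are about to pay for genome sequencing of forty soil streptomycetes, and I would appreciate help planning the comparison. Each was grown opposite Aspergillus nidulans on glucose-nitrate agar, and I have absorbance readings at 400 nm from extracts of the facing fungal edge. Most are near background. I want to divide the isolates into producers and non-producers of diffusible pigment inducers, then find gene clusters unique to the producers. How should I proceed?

Rebuild the groups first, because your non-producers may include producers. Uniformly fed fungus grows densely and can hardly respond, perhaps through underdosing of each cell. Wrong labels would make you discard the relevant clusters.

Retest on phosphate-buffered agar lacking added carbon and nitrogen. Supply food only through separate 15 mm inset plugs, using M79 for each isolate and glucose-nitrate agar for the fungus. After about a week at 30°C, extract the thin, untouched mycelium facing the isolate and compare it with fungus-only plates. Use those scores for the genome comparison, treating remaining negatives as provisional.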